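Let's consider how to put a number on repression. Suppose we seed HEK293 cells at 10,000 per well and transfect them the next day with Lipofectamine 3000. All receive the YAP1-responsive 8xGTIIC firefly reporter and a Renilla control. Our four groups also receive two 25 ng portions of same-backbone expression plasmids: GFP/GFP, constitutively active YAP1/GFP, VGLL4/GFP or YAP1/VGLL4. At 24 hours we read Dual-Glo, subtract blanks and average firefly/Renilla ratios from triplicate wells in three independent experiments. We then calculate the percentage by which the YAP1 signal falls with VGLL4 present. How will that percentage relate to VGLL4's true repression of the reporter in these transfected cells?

Let's look at what makes the light. Firefly reports TEAD-driven transcription, and both luciferases come only from transfected cells, which generally take up the plasmids together. Untransfected cells therefore don't dilute the repression. If VGLL4 did nothing, would the ratio still fall? Competition between plasmids could do that, but we have matched the DNA amount and backbone with GFP, and kept the YAP1 dose constant.

Next we check the denominator. If VGLL4 also lowered Renilla through its promoter, we would underestimate repression. That is worth considering with an SV40-driven control, which contains TEAD sites, but nothing here specifies one. Even a 20% promoter-specific fall would only turn a true 80% repression into 75%. Differences in cell number or transfection efficiency largely cancel.

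Finally, endogenous YAP1 contributes some firefly signal, and VGLL4 represses that too by competing for TEAD. This is still real repression of the reporter, and our GFP/GFP and VGLL4/GFP groups show its size.

So our percentage, 100 × (1 − the YAP1/VGLL4 ratio divided by the YAP1/GFP ratio), should closely reflect the true repression in these transfected cells at this dose and time. A glance at raw Renilla across groups is enough to flag a large denominator effect.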